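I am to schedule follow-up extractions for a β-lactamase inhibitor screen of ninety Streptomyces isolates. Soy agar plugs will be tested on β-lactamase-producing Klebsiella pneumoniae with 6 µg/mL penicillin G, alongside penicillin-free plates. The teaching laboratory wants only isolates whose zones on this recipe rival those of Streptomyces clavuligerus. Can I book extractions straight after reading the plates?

That depends on whether the blanks need another round, since I am sorting unfamiliar strains with a test tuned to an excellent performer. Such tests tend to lump modest activity together with none. In this assay, a weak producer can be blank at 6 µg/mL and clear at 60, probably because partly inhibited enzyme copes with the smaller penicillin load.

Some of my ninety may well be hidden that way. To spoil the selection, though, a hidden isolate would have to be one we wanted. Anything that needs extra penicillin to show a zone has already failed to rival S. clavuligerus on the class recipe, so finding it couldn't change my shortlist.

I'll keep the customary dose, record blanks as "not detected" under these conditions, and book methanol extractions straight away for isolates with large, penicillin-dependent zones.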